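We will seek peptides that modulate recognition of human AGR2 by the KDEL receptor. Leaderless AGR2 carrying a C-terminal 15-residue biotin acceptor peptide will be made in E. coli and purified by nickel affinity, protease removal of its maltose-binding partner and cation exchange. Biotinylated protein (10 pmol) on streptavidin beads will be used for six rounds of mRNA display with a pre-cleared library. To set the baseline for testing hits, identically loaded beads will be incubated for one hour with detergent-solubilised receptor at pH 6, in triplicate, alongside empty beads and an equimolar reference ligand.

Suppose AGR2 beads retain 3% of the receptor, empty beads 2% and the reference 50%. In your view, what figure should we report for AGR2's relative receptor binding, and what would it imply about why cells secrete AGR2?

Subtracting the empty beads gives (3 − 2)/(50 − 2), or about 2% of the reference. That ratio describes AGR2 only if the construct and the reference both present their receptor-binding signals properly. Equal loading and background subtraction cannot correct a difference in that respect.

One possible difference is misfolding caused by the tag. A short peptide on a flexible terminus is unlikely to unfold the thioredoxin-like domain, however, and most of the protein would have to be affected to explain so little binding.

The tag's position matters much more. AGR2 is recognised through its C-terminal KTEL sequence. The KDEL receptor buries the final residues of its ligand in a pocket and binds the free terminal carboxylate. Adding 15 residues makes KTEL internal and converts that carboxylate into a peptide bond, so even perfectly folded protein should bind at about background. Tethering that end to streptavidin adds further obstruction. The reference keeps a functional terminus, so its 50% shows that the receptor works while leaving this defect uncontrolled. Native KTEL may well bind more weakly than KDEL, but this construct would give the same result either way.

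No figure should therefore be reported for native AGR2's relative binding. The 2% can be recorded only as near-background binding by a construct with a blocked retrieval signal, and it implies nothing about why cells secrete AGR2. It also provides no usable baseline for testing hits, and the six selection rounds would use a target lacking the very terminus of interest.

Before selection, the biotin acceptor should be moved to the N-terminus, downstream of the protease site, so that the protein ends in its native KTEL. Binding at pH 6 should then be remeasured alongside KTEL-deleted and KDEL-ending versions. Only that comparison could show whether weak receptor recognition is a plausible contributor to secretion.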